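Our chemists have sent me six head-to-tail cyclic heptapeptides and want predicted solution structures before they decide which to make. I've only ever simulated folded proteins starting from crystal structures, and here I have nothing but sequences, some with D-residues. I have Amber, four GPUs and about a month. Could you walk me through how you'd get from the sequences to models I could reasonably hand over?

I'd run enhanced-sampling MD in explicit water and hand over a few conformers with populations for each peptide, since these rings often have several shapes.

- Build each with RDKit's macrocycle-aware ETKDGv3 and pick two very different conformers. In tleap, use non-terminal residue templates and bond the ends. Check every stereocentre and omega angle after minimisation, because the coordinates set the chirality.
- Use ff19SB with OPC, making sure D-residues get mirrored CMAPs. RSFF2 with TIP3P has a good cyclic peptide record but takes more setup.
- Run Gaussian accelerated MD from both starts, initially 1 µs each at 300 K, with hydrogen mass repartitioning and 4 fs steps. Twelve runs should take about a week. If reweighting is noisy, switch to temperature REMD, roughly 24 replicas over 300 to 450 K, going hotter if psi flips are absent or one-way.
- Cluster on backbone dihedrals and reweight. Extend until the two starts agree within about ten percentage points. For proline or N-methyl residues, start both cis and trans forms, which may never interconvert.
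- Repeats can share a trap, so cross-check cheaply in implicit solvent with ff96 and ff14SB, each using REMD (eight replicas, 1 µs each) and OpenMM simulated tempering (10 µs). Pool equal numbers of 300 K frames and favour the largest cluster, since wrong basins tend to differ between protocols. Pooled fractions aren't equilibrium populations.

Run a similar peptide with a published aqueous NMR structure alongside as a control. Give the chemists the top three to five structures, approximate populations and hydrogen bonds, flagging which peptides look preorganised. Small population differences shouldn't decide what gets made.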